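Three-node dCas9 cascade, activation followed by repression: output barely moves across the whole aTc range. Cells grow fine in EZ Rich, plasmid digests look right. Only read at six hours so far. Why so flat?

My best bet is that the repressing sgRNA is already made without aTc. Very little guide gives strong CRISPRi, so leak can hold the output down before you induce. First compare your output with a reporter strain carrying a non-targeting guide and with nonfluorescent cells. Flat and low points to the first two causes below, while flat and high points to the last two.

1. The middle promoter is too active at baseline. If removing the scRNA leaves the output low, this is the cause. Use a weaker core promoter or a lower copy vector, or weaken the sgRNA by shortening its spacer to about 11 to 14 nucleotides. Add an upstream terminator to block readthrough.

2. The aTc input leaks enough to activate the middle node. In this case, removing the scRNA restores the output. Increase TetR expression or use a tighter promoter for the induced component.

3. Six hours is too early. Activation and sgRNA accumulation take time, and existing fluorescent protein must then be diluted by growth. Dilute about 1:500 into aTc, keep the cells growing by back-diluting, and follow fluorescence per OD for 16 to 24 hours. A degradation tag helps if the response is merely slow.

4. One stage is not working. Test activation by putting a reporter behind the middle promoter, and repression by expressing the sgRNA constitutively. Sequence the plasmids, since digests miss spacer and promoter errors. For SoxS activation, the target should sit roughly 60 to 90 bases upstream of the transcription start, and shifts of a few bases matter. If both stages work alone, suspect competition for dCas9, since a plain sgRNA can crowd out an MS2 scRNA. This does not happen in every circuit, so check whether a non-targeting sgRNA lowers your activation reporter. If it does, give the repressing guide the same MS2 scaffold, confirm that it still represses from a site downstream of the promoter, and reduce guide expression if needed.

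I would run the two reference strains, the no-scRNA control and the full circuit in one time course, using fresh, light-protected aTc at 0 and 0.1 to 200 ng/mL. If you need to rebuild, screen three promoter strengths against three spacer lengths to match the two stages.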